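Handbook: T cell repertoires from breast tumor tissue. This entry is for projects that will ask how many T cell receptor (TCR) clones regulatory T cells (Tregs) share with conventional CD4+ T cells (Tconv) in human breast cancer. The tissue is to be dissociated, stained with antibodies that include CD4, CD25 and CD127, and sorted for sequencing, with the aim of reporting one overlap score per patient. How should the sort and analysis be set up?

A quick split that calls every CD127+ cell conventional can overstate the overlap. In breast tumors, CD25+CD127+ cells can resemble activated Tregs in gene expression and share clones with them. Once these cells are labeled Tconv, those clones are scored as Treg–Tconv sharing.

1. Collect three CD4+ populations: CD25− Tconv, CD25+CD127− Tregs and CD25+CD127+ cells. This matters most, because you can merge data later but cannot unmix a bulk tube.
2. If cells are scarce, index-sort all CD4+ cells instead. This links each cell's surface phenotype, transcriptome and TCR.
3. Stain an aliquot for FOXP3, CCR8 and CTLA4 alongside CD4, CD25 and CD127. Compare the three gates within each tumor, so that each patient supplies the reference cells. Two peaks in the double-positive gate suggest a mixture.
4. Record the treatment history. The Treg-like expression is known from locally advanced or metastatic disease, largely after chemotherapy. In untreated early tumors, FOXP3+CD127+ cells also share clones with Tregs, but first confirm that your CD25+CD127+ gate captures them.
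5. Describe double-positive cells that match Tregs as Treg-like. Activated Tconv can transiently express FOXP3, so the match establishes neither suppression nor lineage.
6. Calculate each patient's overlap with the double-positive cells held apart. One suitable score is Morisita–Horn, 2Σpq/(Σp² + Σq²), where p and q are a clone's frequencies in Tregs and Tconv and the sums run over clones.
7. Recalculate with the double-positive cells pooled into Tconv in their original proportions. A clear rise or fall means that the result depends on the gate. Substantial sharing can remain after separation, so it is not a sign of a failed sort.
8. Report both scores and list the double-positive population separately. Count it as conventional only where it matches the CD25− cells of the same tumor.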